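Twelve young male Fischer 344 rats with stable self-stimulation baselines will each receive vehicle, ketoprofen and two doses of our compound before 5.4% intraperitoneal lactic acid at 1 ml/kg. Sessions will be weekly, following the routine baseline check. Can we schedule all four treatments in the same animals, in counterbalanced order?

Review: Reusing animals at one strong stimulus setting fails if the cohort includes a more sensitive group that does not recover between tests. With this assay, that group can be females. They can need only 1.8% to match the male loss of maximal rate at 5.4%, and on slender evidence, the higher concentration can leave them impaired two weeks later. Results vary across labs, so mixed-sex studies should check each sex's concentration and recovery.

This cohort contains no females, and repeated testing at 5.4% is feasible in young males of this strain. Keep the single concentration and the four counterbalanced sessions, and analyse treatments within animals as planned.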